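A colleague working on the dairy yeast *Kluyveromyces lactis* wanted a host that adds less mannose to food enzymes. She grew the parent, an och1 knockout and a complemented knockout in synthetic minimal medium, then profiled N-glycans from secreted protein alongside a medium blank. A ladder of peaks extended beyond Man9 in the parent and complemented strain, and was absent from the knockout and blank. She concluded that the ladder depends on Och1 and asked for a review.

A knockout profile can reveal the loss of a glycan only when the parent makes that glycan under the conditions used. Defined media sometimes fail this requirement. In *Aspergillus fumigatus*, for instance, Och1 products are seen after growth in Sabouraud broth, while minimal medium leaves the wild type indistinguishable from the mutant. When strains match like that, the remedy is to compare media, with blanks, and to express the gene constitutively to see whether the enzyme can work.

Here the parental ladder is visible in the minimal medium itself. The pathway was therefore operating, and the comparison was a fair test. Repeating it in Sabouraud broth or building a strain with another promoter is unnecessary for her claim.

Her peaks meet the usual criteria: the parent has them, the knockout and blank do not, and returning the gene brings them back. She should report the ladder as Och1-dependent under the stated growth conditions and continue evaluating the host. Before describing its composition or linkages, she should obtain mass spectra and mannosidase digests, since peak positions cannot establish either.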